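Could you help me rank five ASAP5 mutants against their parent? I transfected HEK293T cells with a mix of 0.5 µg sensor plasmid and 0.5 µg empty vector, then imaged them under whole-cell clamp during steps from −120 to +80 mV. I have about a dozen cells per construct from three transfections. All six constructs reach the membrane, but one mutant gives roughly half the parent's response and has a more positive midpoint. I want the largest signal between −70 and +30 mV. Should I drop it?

Probably, once you have compared the constructs over that range. A smaller response with a positive midpoint shift can be misleading when an ASAP-type sensor is coexpressed with Kir2.1, which alters the indicator to a degree that depends on the mutant. Your mix contains only sensor and empty vector, and the amplifier sets the voltage. That cause is absent, so the standard analysis applies and you can attribute reproducible differences to the mutations.

1. Apply the same recording criteria to every construct. Exclude cells with unstable seals, large leaks, drifting series resistance or movement, without regard to their optical responses.

2. Measure fluorescence at the membrane and subtract nearby background. Correct bleaching using the holding periods between steps, then average the settled portion of each step.

3. Normalize each cell to its fluorescence at −120 mV. Fit F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)) to obtain amplitude A, midpoint Vh and slope factor k. Inspect the fits, because a shallow curve or a missing plateau leaves these parameters poorly constrained.

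4. Calculate the signal you care about as [F(+30) − F(−70)]/F(−70), and rank by its magnitude. A shifted midpoint can help or hurt within this window, so the full-range amplitude alone should not decide.

5. Show individual cells and the mean for each transfection. Compare every mutant with the parent from the same batches, and report the uncertainty in that difference.

6. Compare brightness under identical illumination. If your frame rate allows, fit the onset and recovery of the response too, since a large but slow signal may perform poorly for action potentials.

If the weak mutant remains below the parent between −70 and +30 mV across transfections, drop it and advance the best of the others. Your existing recordings are enough for that decision, and you need no additional channel controls.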